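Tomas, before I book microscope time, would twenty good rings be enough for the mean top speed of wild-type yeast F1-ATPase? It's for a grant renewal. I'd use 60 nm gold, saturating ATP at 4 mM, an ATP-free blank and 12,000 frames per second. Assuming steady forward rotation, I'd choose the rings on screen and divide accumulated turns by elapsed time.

How you choose matters more than adding rings. In your system, that procedure comes out about 20% below selection and measurement by power spectrum, probably because people pick slower beads. Counting turns on the fuzzy tracks won't help, since noise crossing the center loses revolutions.

Track everything, dropping bead pairs and tracks that switch beads. Take the two-sided power spectrum of x + iy, with forward power F and reverse power R. Compute sum(F − R)/sum(F + R) between a drift cutoff and 6,000 Hz. For the cutoff, use the smaller of 10 Hz and 5% of typical speed.

Trim pausing beads to their longest stretch above a third of their maximum speed. Fit a Gaussian to F − R and take its center as turns per second. Begin by requiring scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian accounting for at least 80% of the area. Tune the score limits against detections in your blank and in reverse. Put the mean of all passing beads in the renewal.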